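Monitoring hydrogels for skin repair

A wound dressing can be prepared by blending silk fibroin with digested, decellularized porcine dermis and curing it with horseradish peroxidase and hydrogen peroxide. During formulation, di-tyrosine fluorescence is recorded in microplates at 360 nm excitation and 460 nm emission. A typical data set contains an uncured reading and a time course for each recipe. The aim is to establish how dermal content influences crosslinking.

Include dermis-only wells containing both curing reagents, and measure their gain from the bottom of any initial dip. Matrix fluorescence can fade for approximately ten minutes as the reaction proceeds, especially with higher peroxide doses. Uncured readings and peroxide-free blanks miss this fading and can yield negative gains. Compare each blend's increase with the silk-only increase plus the rezeroed dermis curve, without presuming additivity. Because the evidence comes from meniscus matrix alone, establish the dip's timing in dermis directly. Where none occurs, ordinary baseline subtraction suffices.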